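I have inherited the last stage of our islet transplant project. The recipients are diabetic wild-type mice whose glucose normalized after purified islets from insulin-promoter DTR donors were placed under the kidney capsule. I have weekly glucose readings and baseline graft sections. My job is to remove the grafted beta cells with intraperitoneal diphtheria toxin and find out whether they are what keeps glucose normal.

Could another organ lose cells first? That happens when driver genes put the receptor in unintended places, as Tmem119 and Cx3cr1 do in lung interstitial macrophages. My recipients are wild type, though, so only transplanted cells carry the sensitive receptor. A body-wide search for driver expression would add nothing. I will titrate normally, take the lowest dose that clears grafted beta cells, and confirm their loss by insulin staining. Vehicle-treated recipients and toxin-treated recipients of receptor-negative islets will be my controls. If glucose rises only after ablation, I can credit the graft.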